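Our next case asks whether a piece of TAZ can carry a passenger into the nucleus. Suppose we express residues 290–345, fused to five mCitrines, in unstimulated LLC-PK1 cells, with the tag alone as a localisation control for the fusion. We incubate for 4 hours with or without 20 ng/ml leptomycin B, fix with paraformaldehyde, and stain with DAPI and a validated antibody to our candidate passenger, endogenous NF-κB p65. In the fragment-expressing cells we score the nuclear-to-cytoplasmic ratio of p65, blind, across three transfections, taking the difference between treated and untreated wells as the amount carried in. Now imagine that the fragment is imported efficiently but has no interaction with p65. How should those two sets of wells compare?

We should see a clearly higher nuclear-to-cytoplasmic ratio of p65 in the treated wells, even though the fragment carries none of it.

The reason lies in what the drug does to our passenger. Leptomycin B inactivates the export receptor CRM1 for all of its cargoes. Could that matter in unstimulated cells, where p65 looks cytoplasmic? It would if p65 were entering the nucleus on its own and depending on CRM1 to leave, and both are true. It has its own import signal, and its resting distribution is maintained partly by continual export, driven largely by the export signal of its partner IκBα. When we block that route, p65 accumulates in the nucleus over tens of minutes to hours, so four hours at 20 ng/ml is ample.

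Our subtraction would therefore credit the fragment with p65's own shuttling. Blind scoring and three transfections would only make that misleading difference more convincing. The tag-alone control, as we have used it, tells us where the fusion goes and does not correct the p65 measurement.

We need to score p65 in tag-alone cells too, with and without the drug, and ask whether the fragment adds anything to the increase. In our imagined case, the two constructs should give the same rise. Because that rise could mask a modest contribution, we would do better still with a passenger too large to diffuse in and lacking transport signals of its own.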